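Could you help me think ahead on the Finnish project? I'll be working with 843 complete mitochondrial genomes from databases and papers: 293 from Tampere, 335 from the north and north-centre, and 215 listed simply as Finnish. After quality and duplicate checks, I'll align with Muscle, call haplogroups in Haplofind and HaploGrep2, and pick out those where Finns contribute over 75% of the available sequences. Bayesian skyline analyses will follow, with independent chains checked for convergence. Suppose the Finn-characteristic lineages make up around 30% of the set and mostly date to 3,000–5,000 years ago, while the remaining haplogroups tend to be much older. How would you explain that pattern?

Mitochondrial DNA passes down the maternal line without recombining, so a haplogroup's age reflects the mutations accumulated since its carriers last shared a mother. Old branches have had time to spread across Europe, whereas a branch that arose recently in a fairly isolated population stays local. Your 75% rule picks out those local branches, so their being younger makes sense.

I do wonder about the sampling, since about 40% of the genomes are northern or north-central and a quarter have no stated region. That could shift the frequencies, but by how much? As a rough illustration, if these lineages made up 40% in the north and 23% elsewhere, halving the northern share would move the total from 30% to about 26%. The ages depend on variation within each branch, and changing the regional mix would hardly make many ancient branches all look a few thousand years old. The pattern should stand.

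I would read it as two layers of maternal ancestry. The older haplogroups are the heritage Finns share with other populations, and their ages mostly reflect origins elsewhere. The characteristic ones descend from women who lived roughly 3,000–5,000 years ago, within the clock's uncertainty, in Finland or in populations that later settled there. Founder effects and drift in small communities raised their frequencies, limited outward migration kept them local, and later growth multiplied their carriers. Your skylines should help estimate when that growth occurred.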